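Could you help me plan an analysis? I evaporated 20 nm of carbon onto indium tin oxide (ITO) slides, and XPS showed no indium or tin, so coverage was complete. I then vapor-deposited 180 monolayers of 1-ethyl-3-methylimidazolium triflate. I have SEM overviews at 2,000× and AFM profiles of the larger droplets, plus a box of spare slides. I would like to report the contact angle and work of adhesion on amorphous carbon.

First find out whether those droplets are still on carbon. An ionic liquid can displace or lift an evaporated coating, and your XPS describes the slides before they met the liquid. With a short-chain triflate, 20 nm of carbon on ITO can open by about 100 monolayers, well below your dose.

1. Return to the SEM at 20,000–100,000× and examine the gaps between droplets and any pinholes. Look for ITO grains, retracted carbon, and tiny droplets among much larger ones.

2. Scan suspect patches by AFM for steps near 20 nm. Renewed indium signal in XPS would support damage, but its absence settles nothing because liquid can mask it.

3. Use your spares for 25, 50, 100, 150, and 200 monolayers, and inspect them likewise. One monolayer is h = [M/(N_A ρ)]^(1/3), about 0.7 nm here, with M the molar mass, N_A Avogadro's constant, and ρ the density. Dose separate bare ITO alongside, since droplets on ITO beside a coating can be enlarged. Keep both surfaces undosed too.

4. Discard damaged regions and coating edges, where liquid can creep underneath.

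5. Compare surfaces at one dose that the carbon survives. Try 50 monolayers, and let the images decide.

6. Check your interpretation against the whole series and each surface's roughness. If a continuous film precedes the droplets, they may rest on a wetting layer and need not indicate weak attraction.

If your present samples are damaged, report only apparent angles on an altered surface, and calculate adhesion from intact, lower-dose repeats. Including exposed patches probably makes carbon look more like ITO and less wettable than it is. The size of that error is unknown, and replicates would share it. The evidence for this damage is mostly qualitative SEM, so your own images must set the limit.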